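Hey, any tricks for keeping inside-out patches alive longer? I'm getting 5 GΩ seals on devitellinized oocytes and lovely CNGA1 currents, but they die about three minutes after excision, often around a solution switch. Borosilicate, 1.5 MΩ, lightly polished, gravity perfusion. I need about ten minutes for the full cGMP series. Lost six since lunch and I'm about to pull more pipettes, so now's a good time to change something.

My bet is a mechanical jolt from the solution switch.

1. Pull smaller tips, around 2.5 to 3 MΩ, and polish a little more. You'll trade some current for sturdier patches.
2. Lower the reservoirs, match their heights, and aim for about 0.5 mL/min. Purge bubbles and use room-temperature solutions to limit outgassing.
3. After excision, move clear of the oocyte and keep the tip well submerged, back from the outlet and away from the suction.

On the next patch, switch between two lines of identical solution. If the tip twitches or the leak jumps, fix the perfusion. If patches also die without switching, go smaller still or try another oocyte. Record zero and saturating cGMP first so a partial series is still usable.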